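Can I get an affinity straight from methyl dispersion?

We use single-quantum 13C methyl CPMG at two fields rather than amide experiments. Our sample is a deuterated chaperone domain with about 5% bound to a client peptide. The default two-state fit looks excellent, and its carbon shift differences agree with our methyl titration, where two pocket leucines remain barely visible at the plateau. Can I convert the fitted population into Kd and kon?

Best answer: Pin the population using your titration Kd, then refit with the bound R2 free to differ from the unbound one. Use pB = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd, for total sites P and total client L. Then kon = (1 − pB)kex/Kd.

Methyls obey the same exchange equations as amides. Your faded leucines hint that the complex samples several conformations and relaxes quickly. Defaults that tie the R2 values together respond by undercounting bound protein, potentially overstating Kd tenfold without spoiling |Δω|. That magnitude is thinly documented, so compare both fits and see whether those leucines acquire large bound R2 values.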